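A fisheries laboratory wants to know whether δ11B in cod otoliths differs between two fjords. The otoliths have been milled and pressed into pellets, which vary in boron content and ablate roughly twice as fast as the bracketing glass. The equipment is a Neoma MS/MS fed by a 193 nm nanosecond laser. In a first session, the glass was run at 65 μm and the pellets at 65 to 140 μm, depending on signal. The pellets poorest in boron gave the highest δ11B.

Question 1. Can the high values be read as biology?

Not yet. The weakest pellets received the widest beams, and on this instrument carbonate δ11B climbs once the sample beam is wider than the glass beam. Plasma-loading models and experience with older spectrometers predict a fall, so the artefact is easily mistaken for a real enrichment. Coarser aerosol may be responsible, but that is untested.

Question 2. How should the next session be set up?

Choose the diameter using the pellet with least boron. About 40 mV of 11B on 10^11 Ω amplifiers usually gives precision better than 1‰ and needs roughly 10 μg/g boron, so expect more scatter from poorer pellets. A sound starting point is 50–80 μm at 4.5 J/cm² and 12 Hz.

Above all, give glass and pellets the same diameter, to within 10 μm, and the same fluence, repetition rate and mode. If the pellets need a wider beam, widen it on the glass as well and recheck accuracy. Do not narrow the pellet beam to offset its faster ablation, because that sacrifices precision without improving accuracy. Clean the skimmer cone between sessions, as deposits add their own bias.

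Question 3. How can the laboratory show that the new values are sound?

In a session able to resolve shifts below 1‰, fix the glass beam and measure a homogeneous carbonate in triplicate at smaller, equal and larger diameters. Calculate bias(d) = δ11B(d) − δ11B(matched diameter) and plot it against (d/d_standard)². Expect a plateau below one and a climb above it. Repeat with transects, where a persisting rise argues against down-hole fractionation. The evidence for this pattern is narrow and the slope varies with material and mode, so the plot is no general correction.

Separately, calculate measured minus accepted δ11B for secondary standards covering the pellets' texture and B/Ca. Offsets should fall within combined uncertainty and be unrelated to signal or B/Ca.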